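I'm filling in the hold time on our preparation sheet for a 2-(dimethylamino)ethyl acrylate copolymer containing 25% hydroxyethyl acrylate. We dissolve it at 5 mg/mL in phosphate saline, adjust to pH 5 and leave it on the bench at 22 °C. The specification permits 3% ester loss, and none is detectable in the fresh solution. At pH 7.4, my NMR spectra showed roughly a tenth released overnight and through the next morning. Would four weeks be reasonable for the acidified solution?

Write just under two days for now. Four weeks would pass if the rate fell in step with hydroxide, by 250-fold, but expect only about sevenfold protection during the rapid first day and twentyfold thereafter. Divide your allowance, −ln(0.97) = 0.030, by an estimated initial rate of 0.016 per day to get 1.9 days. For an extension, track your pH 5 solution by NMR closely on day one and daily for a week. Fit the two phases separately, deduct the first phase's loss, and apply the slower rate only to the remaining allowance.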